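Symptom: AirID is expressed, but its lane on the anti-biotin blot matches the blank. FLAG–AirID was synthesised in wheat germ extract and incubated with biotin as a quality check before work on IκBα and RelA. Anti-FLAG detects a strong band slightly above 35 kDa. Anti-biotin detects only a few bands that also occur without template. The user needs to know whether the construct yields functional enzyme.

Explanation: This result is expected and does not indicate a fault. Active, unfused AirID gives no detectable self-biotinylation band, so the enzyme-only check used for BioID and TurboID cannot separate good enzyme from bad. Activity must be read on another protein.

Procedure:

1. Keep the anti-FLAG blot as evidence of expression and as a marker of where the enzyme runs.
2. Incubate AirID with biotin, ATP and an unbiotinylated AviTag protein of a clearly different size. Prepare the same mixture without enzyme. Enzyme-dependent anti-biotin signal at the substrate's size demonstrates catalysis. It does not demonstrate proximity labelling, since wild-type BirA also labels this tag.
3. Make AirID–IκBα and mix it with RelA for one hour at 26 °C. Add biotin to 500 nM, incubate for three hours and blot. These two proteins are close in size, so give RelA a large tag or immunoprecipitate it under denaturing conditions to tell them apart.
4. In parallel, test free AirID with RelA, and the fusion with a non-interacting protein. Add a binding mutant if available, and use a no-template reaction to identify endogenous bands. Adjust the time until RelA is clearly labelled while the controls remain near background.

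Interpretation: Specific labelling of RelA means that the system works. If only the AviTag substrate is labelled, examine binding, try AirID at the other end of the bait, and consider whether the partner has accessible lysines. If neither is labelled despite good expression, suspect the enzyme, biotin or ATP.

Cautions: A bait fusion can become biotinylated even though the free enzyme does not. Free AirID can also label other proteins, for example in cells given 50 µM biotin, so retain it as a control. The missing self-band is unexplained and rests on limited immunoblot evidence. More biotin or more sensitive detection could be used to check for traces.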